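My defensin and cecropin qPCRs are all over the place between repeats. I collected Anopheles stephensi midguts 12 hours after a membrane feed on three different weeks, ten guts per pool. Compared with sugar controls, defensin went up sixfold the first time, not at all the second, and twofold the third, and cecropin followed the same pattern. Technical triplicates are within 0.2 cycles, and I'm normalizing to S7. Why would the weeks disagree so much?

Most likely your cohorts carried different gut bacteria. These multiply after a blood meal and drive both defensin and cecropin, and their abundance varies greatly between batches. Tight triplicates only show that the qPCR pipetting is good, and with one pool per week, a single heavily colonized gut can skew the result.

The next suspect is the meal, since blood donor, storage age, contamination and amount taken can all vary. If you add serum, check whether it was heat-inactivated in some weeks only, as that can alter immune gene expression in Aedes and might in Anopheles. Timing also matters, because expression may still be climbing at 12 hours.

Start with the raw Cts you already have. If the sugar controls move between weeks, your fold changes reflect a shifting baseline. If S7 shifts inconsistently at equal RNA input, check RNA quality and add a second reference gene. Then run bacterial 16S on the same samples, using random-primed cDNA and a no-RT control. Bacterial load that tracks both genes would support the microbiota explanation.

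Next time, collect three or four pools per condition in each cohort, using only fully engorged females of the same age. Keep the blood source, preparation, age and feeding hour constant, change sugar pads daily, and add a 24 hour point. Analyze delta Ct values with week as a block. If the scatter persists, compare antibiotic-treated and untreated siblings to see how much of the response depends on bacteria.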